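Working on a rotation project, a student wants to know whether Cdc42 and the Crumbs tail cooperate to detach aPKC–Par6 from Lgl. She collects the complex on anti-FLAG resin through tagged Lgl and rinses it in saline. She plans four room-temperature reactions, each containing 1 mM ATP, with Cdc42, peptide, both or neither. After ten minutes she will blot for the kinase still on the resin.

Why will her four lanes probably look alike?

The isolated kinase behaves as largely nucleotide-free, so ATP alone releases most of it within minutes, skipping the ADP departure that the regulators apparently accelerate.

What should she change?

Above all, she should rebuild the stalled state with 10 µM ADP and 10 mM MgCl2. She should then compare early release rates at 16 °C, adding 100 µM ATP immediately after the regulators.

How can she check this inferred explanation?

Preloading should sharply reduce release by ATP alone, and both regulators together should restore it.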